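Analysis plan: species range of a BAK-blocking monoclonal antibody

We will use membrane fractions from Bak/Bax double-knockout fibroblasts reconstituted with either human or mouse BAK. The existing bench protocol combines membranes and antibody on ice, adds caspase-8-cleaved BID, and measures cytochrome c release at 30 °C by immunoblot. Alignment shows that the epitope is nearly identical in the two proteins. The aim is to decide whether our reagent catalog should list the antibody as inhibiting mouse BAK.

The species call will rest on samples pre-incubated with antibody at 30 °C before BID is added. Both orthologs will receive 0.1 mg/mL for 30 minutes, with ice pre-incubation run in parallel.

The existing protocol cannot support a negative call, because a slowly binding ortholog may still be free when irreversible activation begins. Neither the human control nor the alignment excludes this, since binding speed may depend on movement of a nearby loop, although that mechanism is unproven.

Release will be calculated as supernatant signal divided by supernatant plus pellet signal, and compared with antibody-free samples of the same temperature history. Runs will count only if equally warmed membranes without BID retain cytochrome c, both with and without antibody.

Native gel shifts after each pre-incubation will test whether inhibition tracks binding. Partial inhibition will prompt longer pre-incubation until binding plateaus, followed by higher concentrations, since time cannot improve equilibrium occupancy.

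The catalog entry will give temperature, duration and dose. Any negative supported only by ice samples will be entered as inconclusive.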